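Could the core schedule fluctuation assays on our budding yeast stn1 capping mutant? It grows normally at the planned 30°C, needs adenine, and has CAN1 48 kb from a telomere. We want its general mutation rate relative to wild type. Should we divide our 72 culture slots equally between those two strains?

That allocation assumes that a healthy culture contains uniformly healthy cells. Pooled readings make rare, large events look negligible or widespread. When people time an action, for example, a few reports of the wrong event can pass for a small, consistent perceptual shift.

Your rare events would be deeply resected chromosome ends, which could make this reporter overstate the general rate however often we replicate it. With defective Cdc13, normal growth can accompany hypermutable single-stranded tracts exceeding 70 kb. Mutation rises about fourfold at 50 kb and is normal by about 90 kb.

Whether stn1 behaves likewise needs checking. Please supply both genotypes with CAN1 at 48 kb, about 100 kb and far inside the arm. We'll run twelve cultures of each, select at 23°C, and use the inner sites for your general rate if they agree.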